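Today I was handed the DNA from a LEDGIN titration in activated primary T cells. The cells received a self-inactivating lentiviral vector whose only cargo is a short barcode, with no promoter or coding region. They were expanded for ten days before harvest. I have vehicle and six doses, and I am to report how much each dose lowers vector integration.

Can I trust a harvest this late? I would worry if the proviruses were expressed, because expressing T cells appear to be outgrown, and a silencing drug can then preserve copies that the controls lose. But this vector has disabled LTRs and no internal promoter. There is no expression to burden the cells and nothing for the drug to silence.

Ten days of division simply helps by diluting unintegrated DNA. I will measure vector copies against a single-copy gene, divide each dose by vehicle and fit the curve as usual.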